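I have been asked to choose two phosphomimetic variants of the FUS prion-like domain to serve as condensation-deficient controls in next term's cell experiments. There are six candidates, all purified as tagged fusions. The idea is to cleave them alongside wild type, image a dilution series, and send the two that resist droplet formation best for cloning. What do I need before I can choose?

My choice will rest on clear wells, so I need those to mean something. Even the unmodified FUS domain can sit clear for around 10 hours after losing its tag and then form droplets. If I look after an hour, I could pick a variant that condenses perfectly well overnight. A monomer peak by light scattering would not reassure me, because freshly cleaved FUS domain gives one even when loaded at a concentration that condenses later.

So I need one late reading shared by all seven proteins. I'll concentrate them with tags on and take the candidates up to about 300 µM, as I expect weak interactions. I'll add 1 µM protease, seal immediately so that evaporation doesn't push up the concentrations, and check a side aliquot for digestion at about 30 minutes. The chambers will stay at 20°C for imaging at 12 hours.

I'll send for cloning the two properly cleaved variants whose apparent thresholds lie furthest above wild type, and write the 12-hour incubation next to every number.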